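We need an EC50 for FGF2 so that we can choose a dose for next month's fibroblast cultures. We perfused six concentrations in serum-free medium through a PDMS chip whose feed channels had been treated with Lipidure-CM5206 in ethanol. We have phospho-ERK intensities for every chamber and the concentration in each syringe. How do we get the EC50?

A fit against syringe concentrations could overestimate the EC50. Protein entering a feed channel either reaches the cells or stays on the wall, so delivered dose = syringe dose × recovery. If half arrives, the apparent EC50 doubles. Recovery can also vary with dose and time.

Your treatment does not ensure high recovery, because PDMS coated from pure ethanol can adsorb protein much like bare PDMS. Anchoring probably requires a solvent that swells the rubber, trapping polymer chains as it shrinks. Ethanol barely swells it, whereas chloroform does. The remedy follows from this.

1. In a fume hood, dissolve 71 mg Lipidure in 1 mL ethanol plus 9 mL chloroform, giving 0.5 wt%.
2. Using glass and PTFE, briefly fill and drain the bonded feed channels, sparing the cell attachment areas. Try a spare chip first.
3. Dry to constant mass and original dimensions, sterilise, and rinse with buffer.
4. Measure outlet FGF2 at each dose, since the limited evidence for this coating concerns albumin.

Then repeat the stimulation and fit against delivered concentrations.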